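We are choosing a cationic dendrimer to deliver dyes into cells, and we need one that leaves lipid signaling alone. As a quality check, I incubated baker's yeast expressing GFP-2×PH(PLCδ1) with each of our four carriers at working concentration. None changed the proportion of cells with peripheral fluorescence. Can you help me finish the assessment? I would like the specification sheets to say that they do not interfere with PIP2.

Passing all four now could certify a carrier that does interfere. Neomycin disrupts PIP2-dependent signaling while leaving this sensor in place, probably because the sensor shields the lipid it occupies. Your carriers could do the same, so challenge them in cells with less PIP2 to spare.

Spend most of your effort getting that reduction right. Put galactose-inducible myristoylated p110α, which turns PIP2 into PIP3, into your sensor strain, and build a kinase-dead partner. Induction alone should leave an intermediate fraction of cells labeled. Adjust it if nearly all or hardly any are labeled, and avoid the overly strong CAAX construct.

Next, grow both strains in raffinose and give them five hours in 2% galactose with vehicle or carrier. Include 5 mg/mL neomycin as a reference, using strains without kanMX. Size the experiment from an active-strain pilot, with more than 100 cells per condition and at least three repeats. Using percentages of labeled cells, calculate:

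Extra drop = (active untreated − active treated) − (dead untreated − dead treated).

A reproducibly positive value flags the carrier. Tally peripheral puncta separately, as they may reflect general membrane reorganization.

Follow up in sensor-free cells by spotting dilutions on glucose and galactose agar with a tolerated carrier dose. Compare soluble p110α with kinase-dead, and PLC1 overexpression with empty vector, always within one medium. Extra inhibition with the induced enzymes strengthens the flag, provided Congo red or calcofluor white does not reproduce it. A weakened Ypk1 T662 phosphorylation response to 2 µM myriocin for two hours adds indirect evidence.

Finally, measure total PIP2 for flagged carriers to distinguish binding from loss. This strategy has support from just one compound, so describe any carrier that passes as having no detectable effect under these yeast assay conditions.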